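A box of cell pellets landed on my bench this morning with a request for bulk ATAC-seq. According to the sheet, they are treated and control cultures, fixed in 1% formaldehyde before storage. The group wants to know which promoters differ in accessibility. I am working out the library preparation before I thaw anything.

Since these are fixed and promoters are the target, I should tagment at 55 °C for 30 minutes. My habitual 37 °C comes from native nuclei, where extra heat reduces enrichment at transcription start sites. After crosslinking, it lifts that enrichment roughly 1.5-fold. I will pay with more mitochondrial reads and marginally thinner enhancer coverage, so I need deeper sequencing. This is not established across cell types, so I will try one pellet both ways, compare enrichment, mitochondrial share and reads in peaks, and then use one temperature throughout.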